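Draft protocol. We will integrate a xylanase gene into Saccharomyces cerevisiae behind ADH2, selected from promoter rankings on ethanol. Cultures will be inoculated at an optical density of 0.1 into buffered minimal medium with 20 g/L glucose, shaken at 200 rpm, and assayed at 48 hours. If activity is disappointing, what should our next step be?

Comments. The part was selected under one feeding history and will be used under another. Cells don't always reset when their surroundings change. Rat fat collected after a fast, for example, can fail to respond to a hormone even in standard culture medium, probably because a signal relay is depleted. Here the prior event is glucose running out, so the rankings will overstate output, and you might abandon a sound enzyme.

ADH2 yields roughly thirtyfold less in this kind of batch than on ethanol alone. Limited reporter data favour replacing it as follows.

1. Make SSA1 your first choice, as it peaks near 48 hours. HXT7 also rises across the shift, but peaks near 24.
2. Compare both with ADH2, using GFP at one locus, a TEF1 benchmark and a GFP-free strain.
3. Sample your own medium early, every four hours around the shift, and at harvest, measuring glucose and ethanol too.
4. Put xylanase behind the best two, and compare growth and activity.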